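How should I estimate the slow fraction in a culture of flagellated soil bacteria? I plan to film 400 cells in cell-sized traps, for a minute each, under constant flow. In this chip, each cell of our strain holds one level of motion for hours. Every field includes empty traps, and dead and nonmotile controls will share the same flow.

**Best answer:** You might fear mistaking jostling by the flow for swimming, but your controls will show how much that contributes.

The other question is whether one score can represent an individual. It misleads when individuals change state, because a passing condition gets counted as a type. Trapped swimmers that alternate between vigorous and quiet spells inflate the slow fraction in this way, and need sorting by sliding windows.

Your cells, however, keep their level far longer than you film them, so whole-recording scores are adequate. Divide the standard deviation of each trap's intensity by that of an empty trap, and keep the low scorers in. If two modes appear, fit two Gaussians and report the lower one's weight as the slow fraction in these traps.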